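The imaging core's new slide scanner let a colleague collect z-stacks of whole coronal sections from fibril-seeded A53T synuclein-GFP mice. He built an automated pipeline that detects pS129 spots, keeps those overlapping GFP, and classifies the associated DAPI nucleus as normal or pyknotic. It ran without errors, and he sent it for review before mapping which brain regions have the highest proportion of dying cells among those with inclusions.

Reverse the detection order. A minority of inclusions lack pS129, and these often lie in pyknotic cells, so this pipeline selectively misses the deaths it should map. Segment intense, compact or flame-shaped GFP first, with cutoffs from unseeded transgenic sections, and link each object to its nucleus in three dimensions. Store pS129 as a label that never excludes a cell. For each region and mouse, report the pyknotic share of all GFP-defined host cells. The size of the bias is uncertain, so also show that share by pS129 status.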